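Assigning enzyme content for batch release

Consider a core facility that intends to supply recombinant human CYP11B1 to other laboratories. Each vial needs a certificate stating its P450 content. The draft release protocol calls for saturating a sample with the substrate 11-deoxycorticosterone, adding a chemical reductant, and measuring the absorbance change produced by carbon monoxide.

Dithionite, the customary reductant, reduces only a portion of CYP11B1 saturated with this substrate. The remainder probably accounts for low CO readings. A release test should instead treat substrate-free enzyme with 5 mM Cymal-5 before dithionite and CO. Wild type then converts entirely, whereas a variant can produce some P420.

Inspect absolute spectra for a peak near 448 nm and none near 392 or 420 nm. Also measure substrate-saturated ferric enzyme, using ε393 = 96 mM⁻¹ cm⁻¹. Certify the ferric estimate until a fully converted CO sample confirms it.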